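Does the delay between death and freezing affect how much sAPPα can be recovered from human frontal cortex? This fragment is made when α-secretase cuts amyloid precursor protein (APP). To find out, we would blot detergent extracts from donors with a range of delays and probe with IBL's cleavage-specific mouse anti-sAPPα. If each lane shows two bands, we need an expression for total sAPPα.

Start from what binds the antibody. In these extracts, Millipore's antibody against APP's Kunitz protease inhibitor (KPI) domain detects an unidentified band near 100 kDa besides the 120 kDa band aligning with cleaved APP. Summing those would count an unknown protein.

IBL's antibody recognizes the cut end of sAPPα and does not detect that band. Its upper band comes from KPI-containing splice forms, and its lower band from APP695, which lacks KPI. Both are sAPPα, so after background subtraction:

Total sAPPα = upper band + lower band.

Normalize to loading and plot against delay.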